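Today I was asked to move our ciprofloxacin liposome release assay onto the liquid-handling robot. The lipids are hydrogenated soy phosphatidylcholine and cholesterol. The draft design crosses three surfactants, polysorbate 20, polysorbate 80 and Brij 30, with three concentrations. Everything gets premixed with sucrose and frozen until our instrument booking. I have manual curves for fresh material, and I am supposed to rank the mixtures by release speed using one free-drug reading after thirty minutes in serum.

My first concern is what survives the freezer. I cannot count on sucrose to rescue polysorbate 80, which leaves agglomerated lipid after thawing. I will give its positions to unfrozen controls and frozen controls without surfactant. The other two should stay dispersed, although support for that is narrow. I will freeze some in our actual tubes and look for deposits or rising turbidity on thawing and half an hour later.

Next, what would one reading rank? Largely the leakage during freeze-thaw, since that is what these surfactants mainly change. A mixture could come top simply by starting with more drug outside. Meanwhile, the drug inside has crystallized, and I should expect it to emerge at around half the fresh rate, perhaps somewhat faster with Brij 30.

So the robot must also sample at time zero. With R as percent free drug, I will tabulate R0 for burst and 100 × (R30 − R0)/(100 − R0) for subsequent release. I will schedule thawing just before each run, because leaked drug can crystallize outside the vesicles within a day at pH 6.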